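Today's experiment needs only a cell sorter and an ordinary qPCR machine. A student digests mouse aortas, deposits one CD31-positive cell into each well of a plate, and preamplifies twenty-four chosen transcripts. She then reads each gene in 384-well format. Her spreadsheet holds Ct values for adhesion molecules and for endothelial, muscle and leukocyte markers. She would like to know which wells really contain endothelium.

Many of you would cross out every well with Myh11. You might then have nothing left. Preamplification reveals traces in a plate just as it does on a chip, and fresh aortic endothelial cells can all carry a little Myh11. Yet she must filter, because a sort can let through a tenth or more of unwanted cells.

So ask how much Myh11 a real muscle cell gives. She should run smooth muscle from the same digest, using intron-spanning assays so that genomic DNA stays silent. She keeps wells confirmed by imaging to have received one cell and positive for Gapdh and Hprt. Expression is two raised to the power of the detection limit minus Ct, with no signal counted as zero. Twenty-four is the typical limit on chips, but she must establish her own.

Now comes the decisive part. She plots each foreign marker for candidates beside references. If nearly all candidates show faint Myh11, she draws a line halfway between the two median Ct values, provided it lands in a clear gap. Cdh5-positive cells stay if Myh11 appears after that line or never. Cells at muscle strength go, and overlapping cells are labelled ambiguous.

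Next she gets a second opinion from other genes. Her retained cells should generally express Gpr116 and Eltd1, with Lgr6 and Mrgprf low or absent. What if all four are strong? She should suspect two cells. Ptprc normally has no widespread background, so any signal there still disqualifies a well.

Finally, she tallies what each marker removed in each condition, moves her line a cycle or two, and questions any adhesion molecule that follows Myh11. With atherosclerotic mice she would recheck the line, because markers of both lineages fall.

Remember that the evidence here is slim. The trace could be transcribed or carried over, and alone it demonstrates no doublet or mesenchymal transition. In lung or brain, strict exclusion works, so let the plot decide.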